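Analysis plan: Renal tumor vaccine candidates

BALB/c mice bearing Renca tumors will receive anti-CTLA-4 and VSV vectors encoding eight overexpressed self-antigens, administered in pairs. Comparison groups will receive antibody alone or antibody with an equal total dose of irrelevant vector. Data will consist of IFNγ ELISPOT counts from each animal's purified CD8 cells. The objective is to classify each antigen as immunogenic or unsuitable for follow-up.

The primary endpoint will be measured 30 days after final dosing, as (stimulated − unstimulated spots) × 10^6 / CD8 cells plated. Antigens exceeding concurrent vector controls will advance.

Day 10 results will exclude no candidate, because self-antigen responses at divided doses can be undetectable then and emerge during antiviral contraction. Exclusion will require a negative late retest of the single vector at full dose.

Harvests will be preassigned and deaths reported. Because support for this timing is sparse, borderline, rising responses will trigger later sampling.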